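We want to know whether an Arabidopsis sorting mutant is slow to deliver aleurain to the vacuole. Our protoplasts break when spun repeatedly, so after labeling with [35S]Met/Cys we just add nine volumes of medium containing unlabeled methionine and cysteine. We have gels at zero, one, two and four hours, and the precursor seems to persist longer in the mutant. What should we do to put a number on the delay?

Your first hour needs a closer look. If protoplasts keep making radioactive precursor after dilution, it will seem to persist even when delivery is normal. Labeling can run on for about half an hour in certain trypanosome lines, although the evidence is slim and does not establish this in plants.

Split each genotype between ordinary chase medium and medium already containing cycloheximide, testing 10–100 µg/mL final at your incubation temperature. Chill one aliquot on mixing and others at 5, 10, 20 and 30 minutes. Add up precursor and mature aleurain from protoplasts and medium, allowing for labeled residues lost in processing.

A total that increases without drug means you should repeat both genotypes with the smallest dose that stops incorporation. Dropping early points is a weaker remedy because delivery has already started. A level total means you can keep your protocol.

With three biological replicates, fit the remaining precursor fraction to exp(−kt) and compare half-times, ln(2)/k, with confidence intervals. Check later decay against drug-free samples too, as translation arrest could alter sorting.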